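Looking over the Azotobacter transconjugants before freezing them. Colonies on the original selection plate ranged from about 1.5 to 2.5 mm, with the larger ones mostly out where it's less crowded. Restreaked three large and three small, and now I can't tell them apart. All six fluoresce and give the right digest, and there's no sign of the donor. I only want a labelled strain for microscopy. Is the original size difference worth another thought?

No, go ahead and freeze them. Colonies with fewer neighbours get more nutrients and grow larger, which fits where you found the big ones. Your restreak was the right test, because a heritable growth difference should have persisted, and it disappeared. With fluorescence, the right digest and no sign of donor, you have what you need for a microscopy strain.

Pick one with bright, even fluorescence and normal-looking cells as your working strain, and keep one or two others as separate backups. Freeze fresh cultures grown under selection at −80 °C, using whatever works for the parent (about 7% DMSO is common for Azotobacter). Streak from a vial after a few days to confirm recovery before discarding the plates.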